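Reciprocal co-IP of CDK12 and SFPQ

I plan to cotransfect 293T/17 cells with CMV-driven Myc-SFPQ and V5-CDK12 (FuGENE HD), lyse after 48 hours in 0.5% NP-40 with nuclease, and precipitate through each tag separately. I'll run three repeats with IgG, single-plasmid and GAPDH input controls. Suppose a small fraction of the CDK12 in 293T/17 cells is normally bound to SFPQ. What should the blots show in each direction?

Both directions should show co-precipitation. The V5 pull-down should contain abundant V5-CDK12 and a weaker Myc-SFPQ band, while the Myc pull-down should contain abundant Myc-SFPQ and a weaker V5-CDK12 band. IgG and single-plasmid controls should show little or no partner, and inputs should show the expected tagged proteins with even GAPDH.

Each antibody recovers both free and complexed bait, so only a small share of the partner's input comes down. The two recoveries need not match, because expression levels and antibody efficiencies differ. Overexpression can force proteins together, but these two already associate normally, so it would mainly alter the amount of complex and the strength of the bands.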